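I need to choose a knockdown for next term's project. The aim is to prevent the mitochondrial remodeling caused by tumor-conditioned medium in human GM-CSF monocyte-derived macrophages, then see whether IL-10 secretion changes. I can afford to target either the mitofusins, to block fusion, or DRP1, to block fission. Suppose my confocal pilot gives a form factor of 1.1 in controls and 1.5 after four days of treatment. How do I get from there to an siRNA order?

My first impulse would be to read the rise as fusion and order mitofusin siRNAs. But a control value of 1.1 means I am starting from dots. Form factor is perimeter²/(4π × area), and any departure from a circle raises it. I could get about 1.5 from a rod three widths long, or from a round body with a bud a quarter as wide. Unresolved neighbors raise it too. I could spend the term blocking the wrong process.

So the order has to wait for a few checks.

First, I'll look at the controls to confirm the dots, and record the pilot result simply as reduced circularity.

Second, I'll extract length and area from the same images, comparing day 4 treatment with day 4 controls. Sizes from an earlier day won't do, since mitochondria might fragment first and lengthen later.

Third, I'll have the filenames coded and go through the highest-scoring objects by eye. Are they longer, smooth tubules, or little dumbbells and budded bodies surrounded by smaller pieces? Together with size, this will carry most of the decision.

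Fourth, I'll move the threshold up and down. If clumps separate, I'll suspect optical merging, remembering that a narrow bud neck can break the same way.

Fifth, if I still can't tell, I'll try live imaging or electron microscopy on day 4. For the latter I'll compare means and distributions of maximum Feret diameter, the farthest edge-to-edge distance in each profile. A downward shift would fit fragmentation, though thinning or loss of large mitochondria could also give it.

If size and shape support elongation, I'll target the mitofusins. If they support fission, I'll target DRP1. If they support neither, I'll hold the order and put the money into imaging.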